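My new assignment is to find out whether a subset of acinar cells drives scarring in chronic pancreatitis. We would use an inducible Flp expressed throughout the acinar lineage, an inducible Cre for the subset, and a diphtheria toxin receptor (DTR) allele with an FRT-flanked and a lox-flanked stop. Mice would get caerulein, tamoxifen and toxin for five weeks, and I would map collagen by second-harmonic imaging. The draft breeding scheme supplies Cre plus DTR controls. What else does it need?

A collagen image records scar from every source, including any that comes with the ablation system. In liver, four weeks of CCl4, tamoxifen and toxin leave very mild zone 1 and 2 fibrosis in mice with Alb-DreERT2 and a double-stop Rosa26 DTR, even when p16-CreERT2 is absent. Controls without the Alb driver miss it.

Pancreas and Flp could behave differently, but I too have a lineage-wide driver, weeks of toxin and a damage readout. If a similar background arises, the draft control could hide part of a benefit or make harmless ablation look damaging. Perhaps the remaining stop leaks, or perhaps the broad recombinase sometimes cuts it out. Either way I would need the same animals, those with Flp and DTR but no Cre, so they go into the breeding scheme now.

First I'll put a few through all five weeks of caerulein and tamoxifen, half with toxin and half with vehicle. Beside them I'll run Flp-negative littermates on the full treatment, toxin included. A colleague will code the samples. With no liver zones to use, I'll score within lobules, between lobules and around ducts separately, at fixed imaging settings, and stain adjacent sections with Sirius red.

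If the carriers have extra collagen, I'll begin by making treated Flp plus DTR mice the main comparator, which should put that background on both sides of the comparison. If the excess rivals the effect I'm after and is worse with toxin than with vehicle, I'll try a reduced dose, then reassess both scarring and loss of the target cells before scaling up.

Given enough cages, I'll also keep Cre plus DTR mice and add mice with both drivers but no receptor, all treated identically. If I'm allowed just one control, I'm requesting Flp plus DTR littermates on caerulein, tamoxifen and toxin.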